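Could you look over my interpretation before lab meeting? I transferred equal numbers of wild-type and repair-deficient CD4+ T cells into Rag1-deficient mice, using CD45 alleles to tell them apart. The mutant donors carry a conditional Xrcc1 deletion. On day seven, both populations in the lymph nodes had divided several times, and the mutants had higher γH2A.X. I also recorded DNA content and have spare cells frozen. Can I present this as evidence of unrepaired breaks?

Go ahead and present the increase as evidence of persistent breaks and associated fork stress. Calculate the mutant-to-wild-type median intensity ratio for each recipient, plot one point per mouse, and confirm that it stays above one among cells with similar division history and DNA content. Exclude dying cells as far as your panel allows, since apoptotic DNA fragmentation also generates γH2A.X. For independent support, run an alkaline comet assay, preferably on freshly sorted viable cells because freezing can introduce breaks.

The time to doubt that staining tracks damage is when proliferating T cells lack the enzyme that makes the incision, Apex1. Those cells collect uncut abasic sites and divide poorly, and they can look dimmer than their strongly positive wild-type neighbors. Not every lab sees this, so verify it if you ever add that strain.

Your deletion is Xrcc1, whose product helps finish repair once the backbone is open. Incision is intact, sealing is impaired, and your cells have kept dividing. More signal is the expected consequence, and your interpretation is reasonable.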